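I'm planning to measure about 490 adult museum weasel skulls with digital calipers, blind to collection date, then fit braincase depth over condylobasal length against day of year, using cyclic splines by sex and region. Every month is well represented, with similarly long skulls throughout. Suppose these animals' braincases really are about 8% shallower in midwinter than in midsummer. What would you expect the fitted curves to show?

A skull records its shape at death, so museum specimens can trace a seasonal cycle even though each animal is measured once. The question is whether winter and summer specimens differ in some other way that affects the ratio.

Body size is one candidate. Larger skulls tend to have relatively shallower braincases, so seasonal trapping of larger animals could imitate winter shrinkage, and dividing by length would not cancel that allometry. Here, however, lengths are similar throughout the year, and sex and region are modelled. The stable denominator also means that an 8% change in depth carries through to roughly 8% in the ratio.

Age is another, because winter adults may include more animals in their first year, while midsummer adults have generally survived a winter. If depth drifts with age, some of that drift will enter the curve. To erase the signal, though, age differences among adults would have to rival the whole seasonal change and oppose it. With deep-skulled juveniles excluded, a modest shift in amplitude is more plausible.

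Finally, smoothing and differences in timing between years can round off the extremes. With every month covered, a broad annual cycle should lose little. If individual scatter is roughly 5 to 6%, comparing about 120 winter with 120 summer skulls gives a standard error below one percentage point. Caliper error of around 0.1 mm is small beside a change approaching a millimetre, and it should be unrelated to date.

The fitted curves should therefore show a clear midsummer peak and midwinter trough, with a decline through autumn and recovery through spring. The trough should lie about 8% below the peak, perhaps slightly less after smoothing. The sexes and regions may sit at different baselines, and thinly sampled groups will have wider bands and possibly flatter curves, but the overall cycle should be recovered.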